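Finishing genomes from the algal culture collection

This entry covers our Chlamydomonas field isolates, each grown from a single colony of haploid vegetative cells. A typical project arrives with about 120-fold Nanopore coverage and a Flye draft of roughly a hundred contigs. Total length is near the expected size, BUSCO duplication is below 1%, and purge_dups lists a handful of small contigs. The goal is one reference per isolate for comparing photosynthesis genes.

A hasty reading would label the listed contigs as alternative alleles. Those arise in heterozygous diploids, where persistent duplication can justify filtering out their reads and reassembling. These cultures are haploid clones, so standard finishing applies.

1. Keep the draft and all reads, because no second haplotype is breaking the contigs.
2. Examine the listed contigs before removing any, because they may be real repeats.
3. Screen for bacterial sequence, because cultures can carry contaminants.
4. Polish and recheck BUSCO before annotating, because residual indels disrupt gene models.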